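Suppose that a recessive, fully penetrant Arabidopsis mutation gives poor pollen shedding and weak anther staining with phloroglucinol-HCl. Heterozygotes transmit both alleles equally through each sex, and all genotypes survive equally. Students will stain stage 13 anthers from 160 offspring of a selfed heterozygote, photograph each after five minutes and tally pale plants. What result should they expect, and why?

**Model answer.** Fading of the stain is the obvious concern, but photography at a fixed, short interval deals with it.

A subtler issue is that the test responds to only part of a class, and so can understate the whole. Contaminant lists drawn from bacteria have this weakness when they let archaeal DNA pass unnoticed. Phloroglucinol chiefly sees coniferaldehyde, and pale anthers can retain lignin autofluorescence, probably with changed composition. They may also open normally and contain aborted pollen, so a claim about dehiscence would require examining opening and contents, regardless of complementation.

That error, however, requires an inference from colour to lignin amount or anther function. These students are counting the inheritance of colour itself. Homozygotes will be pale whether their lignin is scarce or merely different.

They should stain and score as planned, expect about 40 pale and 120 normally stained plants, and test the counts against a 1:3 ratio.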